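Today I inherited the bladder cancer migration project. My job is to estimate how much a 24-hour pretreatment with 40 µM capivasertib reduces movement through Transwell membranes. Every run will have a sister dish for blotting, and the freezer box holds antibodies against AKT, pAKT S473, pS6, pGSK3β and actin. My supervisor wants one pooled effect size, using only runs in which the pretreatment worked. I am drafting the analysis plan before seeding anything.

Most people would start by keeping runs with a changed pAKT/AKT ratio and steady total AKT. That could bias my estimate. ATP-competitive inhibitors given for many hours can reduce AKT abundance, and my regimen lies within the 25–50 µM, 24-hour range where capivasertib can do so. I might end up pooling mainly the weakest treatments.

First I need about three independent pilots in this line under these conditions, each with extra vehicle dishes and a viability measurement. I'll include pGSK3β to confirm inhibition, since pS6 sits several steps from AKT.

Actin will tell me whether the lanes are comparable. Faint AKT and pS6 beside intact actin would fit drug action, while a lane that is faint throughout would make me suspect loading, degradation or dying cells.

Next I'll compute (treated band/treated actin) / (vehicle band/vehicle actin) separately for every antibody. The pAKT/AKT ratio cannot stand alone, because a shrinking denominator inflates it.

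I anticipate more pAKT, as is usual with capivasertib. It can go down in some settings, for reasons that remain unclear, so the pilots will set my expectation. Should pAKT/actin stay level while pS6 drops, I'll check whether a smaller AKT pool is more heavily phosphorylated.

My inclusion rule will be even loading plus reduced pS6/actin against matched vehicle, supported by pGSK3β. A run qualifies with either lower or unchanged total AKT. There is no general figure for AKT loss that I can borrow, so all numerical limits will come from my treated pilots and the spread among vehicles. I'll verify that the rule admits those treated samples and rejects one vehicle compared with another, then lock it before counting any migrated cells.

Finally, I'll average the treated-to-vehicle migration effects across qualifying runs. I'll report this as an effect of capivasertib, because the blots cannot establish AKT specificity at 40 µM.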